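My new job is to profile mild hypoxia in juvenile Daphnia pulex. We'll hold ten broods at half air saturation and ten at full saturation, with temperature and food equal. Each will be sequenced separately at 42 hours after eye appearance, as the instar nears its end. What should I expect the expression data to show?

Hemoglobin induction comes to mind, but I'm applying a fixed deadline to a process whose speed can vary. Anything that changes steeply around that deadline will record who got there first. Here that means molt preparation. If low oxygen slows development, which I can only suspect, I'll see apparent repression of genes that rise before molting and apparent induction of those that fall.

I should therefore be ready for the largest split to reflect molt sub-stage. It can divide precisely timed broods within an instar, surpass the effect of predator cue, and fall unevenly between groups.

I'll place each brood using its expression cluster and the premolt markers kkv and nvd1, then compare oxygen levels within sub-stages where both are replicated. A score from those markers will enter the model to absorb remaining phase differences, and I'll test that score separately, across all broods, for a delay under hypoxia.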